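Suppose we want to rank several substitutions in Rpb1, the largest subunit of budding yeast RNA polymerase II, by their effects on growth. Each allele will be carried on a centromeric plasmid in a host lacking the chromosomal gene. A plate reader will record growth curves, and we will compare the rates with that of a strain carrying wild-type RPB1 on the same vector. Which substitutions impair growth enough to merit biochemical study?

Start from what is known for budding yeast histones H3 and H4. Some alleles grow differently as integrated library strains than on plasmids in a new host, and the changes go in both directions. Thus an allele alone need not determine the measurement, although this does not tell us which setting is more accurate. Whether these polymerase alleles behave similarly has to be tested.

Write the measured difference in growth rate as

D = A + C + B.

Here A is the substitution's effect at its native locus in the chosen background, C is any change in that effect due to plasmid carriage, and B covers other differences between the two isolates. We want A.

Replicate wells reduce reading noise but leave C and B intact. The wild-type plasmid cancels costs common to both strains, but would not cancel a mutant's particular response to dosage, if it had one. The steps follow from dealing with each unwanted term.

1. To remove C, place each allele at the native RPB1 locus of a verified haploid. Build a wild type with the same marker in parallel, and confirm both by flanking PCR and sequencing.
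2. To expose B, measure several independent integrants against that control. A chance alteration is unlikely to be shared by separate transformants.
3. To separate B from A, cross to a known haploid of the same background. Dissect about 10 to 20 tetrads beside a control cross, and measure mutant and wild-type progeny. Unlinked differences assort independently of the allele, whereas A stays with it.
4. If viability is normal and the defect follows the allele, estimate A as the mean mutant rate minus the mean wild-type rate. If spores mostly die regardless of genotype, or the defect segregates separately, rebuild.

Since C could have either sign, normal growth on a plasmid does not prove that A is zero. We will therefore integrate this small set in full and select alleles for biochemistry by their confirmed chromosomal effects.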